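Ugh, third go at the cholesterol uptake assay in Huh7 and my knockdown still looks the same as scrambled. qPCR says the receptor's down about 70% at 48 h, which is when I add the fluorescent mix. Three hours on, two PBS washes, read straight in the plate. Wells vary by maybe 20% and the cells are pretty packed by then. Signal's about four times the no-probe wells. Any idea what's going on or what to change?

My best bet is that the probe bypasses the receptor, especially if it's free NBD- or BODIPY-cholesterol. 22-NBD-cholesterol barely binds lipoproteins, so it can hide a real knockdown effect. That varies between labs, so check it in your Huh7 with the competition test below. Switch to DiI-LDL for LDLR or DiI-HDL for SR-BI, around 5 to 10 µg/mL for 1 to 2 hours, serum-free. For LDLR, precondition overnight in lipoprotein-deficient serum.

The protein may also be outlasting its mRNA, so blot at 48 and 72 hours and assay when it's lowest.

Crowding and stuck dye could hide a modest effect too. Seed for 70 to 80% confluence at readout, wash twice with cold PBS/0.2% BSA, then PBS, and read lysates in a fresh plate, normalised to protein.

Before transfecting again, test plain cells with and without 40-fold excess unlabelled lipoprotein, plus cell-free probe wells. If competition barely lowers the signal, fix the assay first.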